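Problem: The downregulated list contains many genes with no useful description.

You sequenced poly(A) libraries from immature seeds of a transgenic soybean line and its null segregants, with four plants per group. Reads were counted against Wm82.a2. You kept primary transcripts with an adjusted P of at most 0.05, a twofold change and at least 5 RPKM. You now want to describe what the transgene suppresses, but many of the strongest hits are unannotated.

Possible cause: Wm82.a2 lists dozens of ribosomal DNA (rDNA) segments as genes. If the transgenic libraries retained less rRNA, these models all drop together. They are abundant, consistent and separately named, so your filters can pass them. They may supply a quarter to a third of the downregulated list.

Remedy:

1. Search all transcript sequences against nuclear and organellar rRNAs. Flag matches of about 90% identity over 100 bases, and inspect marginal ones. Ribosomal protein genes encode true mRNAs and should stay.
2. Count the higher and lower genes with and without flagged models before interpreting either list.
3. Divide each library's rRNA-matching reads by its total reads, counting each read once. Plot this fraction by genotype and extraction batch.
4. Drop flagged models, then normalize and test again. Review any hits that follow the rRNA fraction within a genotype.

This remedy rests on limited evidence, and step 2 shows whether it matters for your seeds. Concluding that the transgene changes rRNA itself would require an independent assay on unselected RNA.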